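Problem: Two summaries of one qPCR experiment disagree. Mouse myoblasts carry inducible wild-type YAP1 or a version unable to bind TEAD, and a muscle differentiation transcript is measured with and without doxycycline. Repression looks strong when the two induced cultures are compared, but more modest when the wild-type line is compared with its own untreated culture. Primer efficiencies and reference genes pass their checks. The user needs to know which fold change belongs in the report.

Possible cause: The mutant may be raising the transcript. Losing TEAD binding leaves other interaction domains intact, and any rise in the denominator makes wild-type repression look larger. Such opposite responses can occur with T antigen in virus-positive Merkel cell carcinoma. They may not carry over to myoblasts, which already express YAP1. Doxycycline effects or different starting levels could also explain the disagreement.

Remedy: Run both lines again beside a line that induces GFP from the same backbone, keeping untreated cultures of all three. Take log2(treated/untreated) within each line to remove starting differences. Subtract the GFP result from each YAP1 result to remove shared induction effects. Test the two corrected values separately, allowing for change in either direction. Confirm that only wild-type induces Ccn1, remembering that unchanged Ccn1 says nothing about the mutant's other activities.

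What to report: Use the corrected wild-type value for the fold change. If it is negative, a zero or positive mutant value supports TEAD dependence. List a positive mutant value separately. Similar decreases point toward TEAD-independent action or overexpression stress.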